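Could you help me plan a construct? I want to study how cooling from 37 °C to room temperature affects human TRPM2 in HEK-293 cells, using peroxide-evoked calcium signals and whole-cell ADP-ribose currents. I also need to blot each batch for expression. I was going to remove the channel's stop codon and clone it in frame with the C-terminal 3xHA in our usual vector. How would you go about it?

Change the tag first: keep one HA copy and put a stop codon straight after it. With all three, human TRPM2 barely responds to peroxide in these cells and yields only small ADP-ribose currents, leaving you little to study. Your expression check would still pass, because the protein is the right size and gets to the membrane. One copy brings back most of the function, though it may not equal wild type. Before varying temperature, run it beside untagged and mock cells, comparing Fura-2 responses to 10 mM H2O2 and current densities at matched ADP-ribose and pipette calcium.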